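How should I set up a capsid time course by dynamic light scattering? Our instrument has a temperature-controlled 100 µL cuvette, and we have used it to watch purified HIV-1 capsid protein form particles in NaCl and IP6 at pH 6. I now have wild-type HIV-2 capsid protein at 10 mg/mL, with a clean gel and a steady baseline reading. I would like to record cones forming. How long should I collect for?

The signal rises when small subunits join into large particles, which scatter far more light. In your usual buffer, expect a flat trace however long you collect. HIV-2 capsid protein (CA) is selective about the anion, and NaCl fails even at 3 M with IP6. In 1 M glutamate, assembly starts within seconds to minutes.

Change the pH too, since the acidity that gives HIV-1 cones gives mostly small spheres here. At pH 7.0 you should get cones and tubes, with some spheres.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, all at pH 7.0, with 1 µL of water.
2. Get the instrument ready, then add 52 µL of your protein. This gives 200 µM CA, 1 M glutamate, 50 mM HEPES and 1 mM IP6.
3. Record at once and continue for an hour at 37 °C, or several hours if assembly is sluggish. Size estimates become unreliable in cloudy samples, so also follow absorbance at 350 nm against a protein-free blank. If the rise is too fast to resolve, use about 0.7 M glutamate.
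4. Put 3.5 µL of unpelleted sample on a grid for 90 seconds, then wash and stain with 2% uranyl acetate.
5. Spin the rest at 16,000 × g for ten minutes at room temperature. Wash with complete assembly buffer and run total, supernatant and pellet on a gel.
6. Classify at least 50 particles across several grid positions by electron microscopy, because aggregates also scatter and pellet.

The evidence is narrow and results differ between labs, so run a matched NaCl sample to check the effect with your protein.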